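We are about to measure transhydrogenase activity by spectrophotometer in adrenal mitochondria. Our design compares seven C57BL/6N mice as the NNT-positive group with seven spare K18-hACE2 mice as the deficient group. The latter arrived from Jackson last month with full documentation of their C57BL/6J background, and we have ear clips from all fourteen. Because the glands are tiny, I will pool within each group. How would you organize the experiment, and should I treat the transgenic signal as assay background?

Genotype the ear clips for Nnt before you combine any glands, using a PCR that reports both the intact and deleted alleles. Your deficient group has not yet been shown to be deficient. The K18-hACE2 founders were C57BL/6J × SJL/J, and the second of those strains has working NNT. Coming straight from Jackson does not guarantee the deletion, and all seven could be carriers. There are no dependable frequencies for current stock, so test each mouse.

Include known DNA controls for both alleles and repeat any ambiguous result. Admit only deletion homozygotes to the deficient pool. One intact copy is enough to expect full-length enzyme, and subtracting a carrier's signal as background would remove real activity from your measurements. If too few animals qualify, replace them with verified homozygotes.

Then assay the pools at equal mitochondrial protein, keeping an aliquot of each for an NNT blot. Report measured genotype and supplier separately. Even a confirmed deletion does not establish that the rest of the genome is pure C57BL/6J.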